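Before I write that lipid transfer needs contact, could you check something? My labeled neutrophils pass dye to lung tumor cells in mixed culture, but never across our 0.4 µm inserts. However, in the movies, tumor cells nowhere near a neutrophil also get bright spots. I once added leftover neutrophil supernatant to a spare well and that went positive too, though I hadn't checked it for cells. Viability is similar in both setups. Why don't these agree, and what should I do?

Don't write that it needs contact yet. My best bet is that the dye travels in particles too large for 0.4 µm pores, such as large vesicles, released lipid droplets or fragments of dying neutrophils. That would explain the distant spots, the active supernatant and the negative inserts. Alternatively, neutrophils may have touched those cells between frames and contaminated your supernatant, or a soluble signal may be lost to dilution and binding to the insert.

Repeat the supernatant experiment with fresh medium, alongside inserts. Spin twice at 300 g for 5 minutes, keeping any floating lipid layer, and confirm with a nuclear stain that no cells remain. Split it into untreated medium, a 0.4 µm filtrate, and the resuspended pellet, supernatant and any floating layer from 10,000 to 20,000 g for 30 minutes. Match donor equivalents and exposure time to your mixed cultures, and include the final labeling wash as a carryover control. Filter albumin-bound probe alone to check for adsorption.

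If untreated, cell-free medium labels the cells and the wash doesn't, contact isn't required. Activity that pellets or floats and is lost on filtration supports large particles, but image them before naming the carrier. Activity that survives both filtering and spinning suggests small vesicles or soluble lipid. If removing cells abolishes it, test cleared medium from mixed cultures too, since tumor cells may trigger release, and image every minute or so to catch brief contacts.

Keep collection to a few hours at first and check annexin V, because neutrophils undergo apoptosis quickly. Avoid relying on 3 µm inserts, which they can crawl through. For now, write that transfer was not detected across 0.4 µm membranes.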